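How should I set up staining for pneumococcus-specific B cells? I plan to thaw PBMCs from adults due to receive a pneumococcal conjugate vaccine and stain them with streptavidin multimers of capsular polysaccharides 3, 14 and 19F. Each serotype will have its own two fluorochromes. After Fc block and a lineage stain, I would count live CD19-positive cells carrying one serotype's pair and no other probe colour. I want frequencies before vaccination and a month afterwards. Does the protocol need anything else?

Your capsules are pneumococcal, and multimers of these give mostly single-serotype B cells with the protocol you describe.

The similar assay that needs an extra step uses group B Streptococcus capsules, which carry sialic acid. In human PBMCs, those multimers label a substantial population of B cells with several serotypes at once, partly through Siglecs, especially Siglec-9. People using them pre-block with anti-Siglec-9 to shrink that population. Sialic acid is a likely, though unproven, reason why the two kinds of probe differ. Your decision doesn't depend on the explanation, since pneumococcal multimers give specific counts without the block.

Apply your Fc block and surface stain, add the multimers, wash and acquire. Within live, single B cells, count those positive for both colours of one serotype and negative for all the remaining probe colours. List any cells that bind several serotypes separately, and express each specific count as a fraction of total B cells. Use the same gates for both visits, and run the protocol as you have written it.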